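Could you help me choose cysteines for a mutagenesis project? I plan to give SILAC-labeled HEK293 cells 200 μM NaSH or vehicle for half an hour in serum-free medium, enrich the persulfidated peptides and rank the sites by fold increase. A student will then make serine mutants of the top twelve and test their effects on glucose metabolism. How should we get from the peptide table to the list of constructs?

Establish that there is induction before you order anything. Your treatment leaves almost no sites measurably increased in HEK293 cells, so your top twelve could be mostly noise. Na₂S₄ at the same dose and time raises nearly all quantified sites.

Results differ between labs for unknown reasons, and sulfide salts do raise total persulfidation in several other cell types over 1 to 24 hours. Check your own system as follows.

1. Run vehicle, NaSH and a Na₂S₄ positive control through your enrichment as a pilot.
2. Divide each site's ratio by the median ratio of non-cysteine peptides in the unenriched input. Centering the eluate would erase a broad rise.
3. In the full experiment, shortlist sites quantified in three of four label-swapped replicates that rise at least 1.3-fold, with p ≤ 0.05 in a one-sample t-test.

If NaSH works, rank its sites. If neither donor works, troubleshoot the assay. If only Na₂S₄ works, try other NaSH doses and times, or, if susceptible cysteines are all you need, build the mutants from the polysulfide list without assuming that they are endogenous H₂S targets.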